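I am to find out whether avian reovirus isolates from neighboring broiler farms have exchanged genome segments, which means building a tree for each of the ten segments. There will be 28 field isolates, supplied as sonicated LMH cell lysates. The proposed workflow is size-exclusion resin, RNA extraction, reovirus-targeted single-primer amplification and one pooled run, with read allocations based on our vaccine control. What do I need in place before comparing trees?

I need to deplete host rRNA before reverse transcription. Chicken nucleic acid survives the resin and can leave only a few percent of reads viral despite amplification. I can't place a missing segment on a tree, so poor coverage could conceal the very exchange I'm looking for.

After extraction, I'll hybridize DNA probes against chicken ribosomal and mitochondrial RNA, digest with RNase H and then DNase I, and clean up with 2.2X beads. The DNase or cleanup may supply some of the gain, so both stay. In these lysates, that usually makes more than half the reads viral.

I won't allocate reads from the vaccine control, since a culture-adapted strain can yield far more, although that is known only for S1133. I'll pilot our own isolates, trying 200× mean depth to aim for 30× on every segment. Any that aren't plaque-purified could still assemble incompletely.

After removing host reads and assembling de novo, I'll admit an isolate to the comparison only if it has all ten segments, totaling about 23.5 kb.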